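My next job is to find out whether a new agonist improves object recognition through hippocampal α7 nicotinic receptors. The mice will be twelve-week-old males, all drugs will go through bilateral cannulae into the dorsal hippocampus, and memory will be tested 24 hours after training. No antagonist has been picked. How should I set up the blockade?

Methyllycaconitine (MLA) is the conventional choice, but I'd be drawing conclusions from a blocker whose target lies in a protected organ. A drug that is largely kept out leaves the response standing, and the target gets wrongly dismissed. That can happen with systemic MLA, which at 10 mg/kg may occupy only about 16% of brain α7 receptors. Labs disagree on its effectiveness, so with that route I'd check occupancy and choose accordingly, perhaps taking NS-6740.

For that problem to arise, though, the drug must have to pass from blood into brain. Mine leaves the cannula already in the hippocampus, at the same spot as the agonist.

So MLA will do. I'll infuse an established local dose shortly before the agonist, include vehicle and each drug alone, and confirm cannula placement afterwards as always.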